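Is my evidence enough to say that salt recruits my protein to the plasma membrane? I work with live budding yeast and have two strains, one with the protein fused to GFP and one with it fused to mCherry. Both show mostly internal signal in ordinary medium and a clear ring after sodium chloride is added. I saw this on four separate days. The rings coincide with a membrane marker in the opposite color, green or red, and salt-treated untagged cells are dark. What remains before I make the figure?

Your tags are GFP and mCherry, which is the first thing I looked for. The fluorophore that makes me doubt a new ring in yeast is mTagBFP2. Its fusions can light up the plasma membrane on one day and look normal on another, while passing exactly the untagged and marker controls you describe. That behavior is only qualitatively documented, and the way to check a given ring is to repeat the experiment independently with another fluorescent protein. None of your strains contains that tag, and you already have two different tags agreeing across days.

Go ahead and make the figure. Code the filenames so that you score blind, apply one ring criterion throughout, and calculate ringed cells divided by total cells for each strain, condition and day. Plot the four pairs of values for each strain, joining control and salt samples from the same day. Beside the plot, show representative images with matched contrast and a marker overlay. Provided the counts bear out what you saw, you can state that salt recruits the protein to the plasma membrane.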